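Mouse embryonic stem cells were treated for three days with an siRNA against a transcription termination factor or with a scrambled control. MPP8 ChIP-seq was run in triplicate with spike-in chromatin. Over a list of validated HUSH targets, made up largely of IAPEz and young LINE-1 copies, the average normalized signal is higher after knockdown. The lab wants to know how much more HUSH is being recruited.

IAPEz copies also carry TRIM28, with which MPP8 binds independently of HUSH. The immunoprecipitation collects both pools, so at each site:

MPP8 signal = HUSH-bound MPP8 + independent MPP8.

Hence ΔMPP8 = ΔHUSH-bound + Δindependent. A large independent gain makes the sum positive even while HUSH leaves a validated target. Spike-ins only rescale that sum, so two unknowns need a second measurement.

Profile TASOR, the defining subunit, in both conditions. Calculate log2(knockdown/control) for each protein, separately at sites with and without TRIM28. Read HUSH occupancy from TASOR. Falling TASOR with rising MPP8 means HUSH loss alongside increased independent binding.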